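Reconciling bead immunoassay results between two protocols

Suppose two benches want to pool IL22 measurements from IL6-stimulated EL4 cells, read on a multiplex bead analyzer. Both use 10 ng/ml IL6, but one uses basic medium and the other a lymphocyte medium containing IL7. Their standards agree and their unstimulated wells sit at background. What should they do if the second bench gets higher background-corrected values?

Likely cause: Check the IL7 first. It increases IL6-driven IL22 secretion from EL4 cells, although it induces none without IL6. Matching backgrounds therefore do not show that the media are equivalent, and background correction leaves the extra secretion in place on any instrument.

Test: Wash one batch of cells and plate it in a single base medium with vehicle, IL7 at the second bench's dose, 10 ng/ml IL6 or the pair. Add 50 ng/ml IL6 controls with and without IL7. Sample at 24 and 48 hours, counting live cells each time, as it is unclear whether increased cell number plays a part.

Convert bead fluorescence to concentration within the standard curve's range, because a nonlinear signal can make additive effects seem synergistic. Divide by the live count. Compare the step from vehicle to IL6 with the step from IL7 to the pair.

Action: If the steps match, examine cell numbers and other protocol differences. If the step with IL7 is larger, keep the datasets separate and label each by its medium.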